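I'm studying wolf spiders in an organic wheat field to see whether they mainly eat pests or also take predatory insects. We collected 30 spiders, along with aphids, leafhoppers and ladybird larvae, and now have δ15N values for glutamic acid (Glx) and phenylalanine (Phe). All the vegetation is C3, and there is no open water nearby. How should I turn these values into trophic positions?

Give the spiders' own feeding step a separate term. Most consumers widen the Glx−Phe difference by about 7.6‰ over their food, but spiders appear to add only about 1.9‰. The standard equation would score a pure aphid eater at 2.25 instead of 3, and could make a spider that eats many predators look like a pest specialist.

With Δ = δ15N_Glx − δ15N_Phe and a C3 plant baseline of −8.4‰, calculate:

Spider TP = 2 + (Δ + 8.4 − 1.89) / 7.64

Insect TP = 1 + (Δ + 8.4) / 7.64

The ladybird larvae take the insect equation, even though they are predators. Spiders should sit about one level above their diet-weighted prey. Values above 3 could reflect predatory prey, but also omnivores or detritivores.

The spider constant rests on thin evidence, so carry a standard deviation of 1.39‰ on it. To check it, subtract aphid Δ from spider Δ. This gives a noisy upper bound on spider enrichment, and a value well below 7.6‰ argues against the usual constant.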